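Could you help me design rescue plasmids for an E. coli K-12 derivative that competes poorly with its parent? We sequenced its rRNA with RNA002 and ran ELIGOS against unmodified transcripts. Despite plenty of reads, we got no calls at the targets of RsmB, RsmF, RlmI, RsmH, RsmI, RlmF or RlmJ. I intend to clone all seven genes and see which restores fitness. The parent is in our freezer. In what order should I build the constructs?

Before cloning anything, find out which of those targets give a call in the parent. I expect that to reduce your list to rlmJ.

Wild type normally yields no call at m5C967, m5C1407, m5C1962, m4Cm1402 or m6A1618. Those sites account for your other six genes, so you could build six plasmids to restore methylations that were never lost. RlmJ's product, m6A2030, is normally detected even though it is chemically identical to m6A1618. Its absence suggests reduced methylation. Other groups have had mixed results, so let your own parent confirm this division.

1. Sequence the parent with the same kit, basecaller and analysis. Start at an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less, then tune on its known sites. The odds ratio is errors over correct calls in native RNA, divided by the same quantity in the transcript.
2. Look about five nucleotides to either side of each target, since signals can be displaced.
3. Keep as candidates the well-covered sites that are called in the parent and absent in your derivative. Other uncalled sites remain undetermined and need another technique, such as mass spectrometry.
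4. Compare error rates at each candidate. Matching the transcript supports loss, and lying between transcript and parent suggests a reduction. Matching the parent suggests a threshold artefact, which would not justify a construct.
5. If A2030 survives, sequence rlmJ and its promoter. Confirm the methylation defect by SELECT or oligonucleotide mass spectrometry, using an rlmJ knockout as the negative control.
6. Build the rlmJ plasmid, and put it and the empty vector separately into both strains. Measure A2030 methylation as well as competitive fitness.

If methylation returns but fitness does not, look for another cause of the growth disadvantage.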